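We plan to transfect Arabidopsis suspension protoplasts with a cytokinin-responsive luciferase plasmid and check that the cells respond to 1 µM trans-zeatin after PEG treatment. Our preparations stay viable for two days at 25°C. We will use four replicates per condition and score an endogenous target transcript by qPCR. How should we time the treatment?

**Best answer:** Most people would worry about the cells dying during a rest, but two days of viability leaves ample room.

A subtler issue is whether your unstimulated control is really at rest, since leftover activity can inflate a baseline. In movement research, people told to stop aiming probably keep doing it slightly, which exaggerates their apparent unconscious learning.

Your plasmid also keeps working unbidden. Overnight, luciferase probably accumulates, and most induction disappears into the background glow. A light assay therefore calls for luciferin at about 6 hours and hormone an hour afterwards.

For that to hurt you, though, stored enzyme must contribute to the measurement, and qPCR of a native transcript detects none of it. Endogenous targets in these cells respond about equally well after 6 or 16 hours. Take the usual overnight rest, treat with zeatin or mock in the morning, and extract your RNA.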